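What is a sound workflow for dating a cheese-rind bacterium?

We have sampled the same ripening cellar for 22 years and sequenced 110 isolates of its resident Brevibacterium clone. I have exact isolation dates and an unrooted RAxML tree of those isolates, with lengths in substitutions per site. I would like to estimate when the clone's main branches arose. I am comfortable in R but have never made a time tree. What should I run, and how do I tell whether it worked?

The decision that matters most is to estimate the root as part of the dating. Many people reach for TreeTime, or rtt and then node.dating. Both root by root-to-tip regression, which disregards the history that isolates share. When it picks wrongly, branches get time spans that don't match their substitutions. Even with a true strict clock, allow for diagnostic failure around a quarter to a third of the time, against about 5% or less for joint methods. Knowing the rate won't rescue it.

First, multiply your branch lengths by the number of aligned sites and convert dates to decimal years. Look at a regression for temporal signal, without taking R² as support for the root or clock.

Next, run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)` in BactDating, or use treedater or LSD with root searching on. Should you need the other programs, lock in a root from this fit or a trustworthy outgroup, a sensible but unbenchmarked workaround.

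Then do a posterior predictive check in DiagnoDating. It simulates substitutions along your dated tree. Compare simulated and real trees on four statistics: mean branch length, its variance, its maximum, and the fraction of total length on internal branches. Correct the p-values for false discovery rate.

Also test residuals, using posterior trees because a single best tree understates their spread. If you only have a point estimate, multiply its durations by the rate and give it a short BactDating run with a continuous strict clock and fixed clock and coalescent rates. On a branch carrying l substitutions, let F be the Poisson cumulative distribution with mean rate × duration, and sample u uniformly from F(l−1) to F(l). Compare qnorm(u) with N(0,1) using Anderson-Darling, and take the median p-value over trees.

If p falls below 0.05 after regression rooting, refit jointly and see whether the root moves. Continued failure calls for examining outlying branches and considering recombination, variable rates, population structure or weak signal.

The failure rates above reflect idealised conditions and may vary with software version, so rely on your own checks. They don't measure date error, and a pass is no guarantee of correct dates.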